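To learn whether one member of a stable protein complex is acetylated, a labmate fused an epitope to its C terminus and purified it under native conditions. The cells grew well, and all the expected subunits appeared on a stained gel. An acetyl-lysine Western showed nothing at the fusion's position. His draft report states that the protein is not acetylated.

The only form he tested was tagged, and a terminal tag can suppress acetylation while sparing growth and assembly. He should put the epitope on a stable partner that migrates elsewhere, purify the whole complex, and probe the band of the now untagged target. Dividing acetyl signal by target recovered, for both preparations, will reveal whether his fusion misled him. Evidence for this effect comes from a single yeast protein, and many others may tolerate tags, but his negative remains inconclusive until he has examined the native subunit.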